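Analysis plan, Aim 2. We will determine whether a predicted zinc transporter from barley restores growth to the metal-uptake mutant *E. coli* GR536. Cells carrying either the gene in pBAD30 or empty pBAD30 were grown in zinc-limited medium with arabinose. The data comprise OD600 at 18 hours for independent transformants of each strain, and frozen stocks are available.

Before scoring rescue, we will validate the control. Empty pBAD30 promotes lysis by this host's ϕ80 prophage, and disrupting the cloning site reduces it, so even an inactive insert could appear beneficial. We will regrow both strains beside plasmid-free and inactive-insert cultures, reading every six minutes and inspecting linear plots for dips below OD600 0.25, which endpoints miss. Supernatants from that period will be titred on a phage-sensitive lawn. We will report complementation only if the barley construct outgrows controls free of early collapse, specifically under zinc limitation.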